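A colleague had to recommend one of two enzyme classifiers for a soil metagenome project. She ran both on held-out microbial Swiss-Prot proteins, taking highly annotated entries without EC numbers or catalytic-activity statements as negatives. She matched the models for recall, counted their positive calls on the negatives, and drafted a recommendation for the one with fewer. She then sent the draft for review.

The ranking is not yet supported. Even richly annotated entries can record catalysis only in a name, family or Gene Ontology term, and a model that recognizes those enzymes is penalized here. Each apparent error rate equals (1 − c)f + cs, where c is the enzyme fraction among negatives, s is the model's detection of them, and f is its true error rate. Matching recall does not match s.

She should fetch current annotations for all negatives and grade them blind to both models, screening first for inhibitors, pseudoenzymes and noncatalytic subunits. The grades are enzyme for explicit catalytic annotation, likely enzyme for name or family evidence, nonenzyme for a recognized noncatalytic role without catalytic evidence, and uncertain otherwise. She should then compare counts, mean probabilities and fractions flagged by grade.

The recommendation should rest on supported nonenzymes, both with and without the uncertain proteins. If the rejected model's extra calls cluster in the enzyme grades, it may be the better choice, although homology-based annotations could share its errors. If they fall on supported nonenzymes, her choice stands.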